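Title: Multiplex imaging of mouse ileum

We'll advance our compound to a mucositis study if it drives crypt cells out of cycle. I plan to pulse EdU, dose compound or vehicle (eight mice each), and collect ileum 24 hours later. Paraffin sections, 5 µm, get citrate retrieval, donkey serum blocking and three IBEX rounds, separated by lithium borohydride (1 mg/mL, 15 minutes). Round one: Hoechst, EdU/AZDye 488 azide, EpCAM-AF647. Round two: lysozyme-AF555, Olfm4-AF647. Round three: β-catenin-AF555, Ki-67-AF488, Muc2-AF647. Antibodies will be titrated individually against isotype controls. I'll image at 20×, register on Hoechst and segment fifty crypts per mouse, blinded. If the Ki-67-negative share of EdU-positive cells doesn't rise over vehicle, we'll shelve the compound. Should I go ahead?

The decision rests on seeing an absence of Ki-67 in EdU-positive nuclei, so I'd look hardest at anything that leaves signal there. Hoechst survives borohydride, which is what you want for registration. Citrate retrieval suits Ki-67, and although paraffin sections can lift during cycling, that damage would be visible. Carryover among the other markers could blur cell identities but would hardly affect your nuclear score.

Reusing the 488 channel is more troubling. IBEX bleaching conditions were established for antibody-bound dyes, and they normally remove AF488 staining adequately. AZDye 488 is essentially the same fluorophore, but clicked EdU places it densely throughout replicated DNA, often giving a much brighter signal. Even a small surviving fraction could rival directly conjugated Ki-67. Two intervening bleaches help, but don't guarantee removal. Any residue would look like Ki-67 in precisely the nuclei you are scoring, making arrested cells appear to be cycling and pushing you towards shelving an active compound. Individual titrations against isotype controls would not reveal this.

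Timing deserves a thought too. Ki-67 takes time to decay, and some labelled cells will move onto the villi within 24 hours. However, labelling before dosing gives both groups the same starting population, many labelled cells should remain in the crypts, and a day is a reasonable window for prompt exit in such rapidly cycling tissue. I wouldn't change it on these facts.

I'd go ahead with one change: stain Ki-67 in round one using an AF555 conjugate, since that channel is free. Both decisive measurements are then made in separate channels before any bleaching, and the remaining markers can stay where they are. I can't say that EdU fluorescence would definitely survive your original sequence, but I'm confident that any residue would favour a false negative, and avoiding it costs only one conjugate.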